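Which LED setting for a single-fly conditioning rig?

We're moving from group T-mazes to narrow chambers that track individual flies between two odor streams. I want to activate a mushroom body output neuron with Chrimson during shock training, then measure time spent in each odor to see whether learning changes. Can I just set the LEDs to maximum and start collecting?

Best answer: Use three settings, from low up to your maximum, and run genetic controls at all of them. With MBON-γ2α′1 and MBON-β′2mp, some reversal learning effects are detected in weak light but missed in the strongest, while an activation effect sometimes shows only in the strongest. Either end alone can leave you with a misleading negative. That evidence covers just two cell types, so the series is also your check on this driver and rig.

Measure irradiance inside the chambers, repeat any single hit with new flies, and report all three settings before concluding that learning is unaffected.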